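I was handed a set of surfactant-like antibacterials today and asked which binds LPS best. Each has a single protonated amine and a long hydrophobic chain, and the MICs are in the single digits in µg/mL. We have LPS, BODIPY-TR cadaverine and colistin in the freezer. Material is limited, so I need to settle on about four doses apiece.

My instinct says that one charge means weak binding, so I should go high. But molecules like these can free a good share of the probe at a quarter of the MIC, and their fluorescence can slide back from around twice the MIC. Going high could make my best binder look poor.

The probable reason is that freed dye gathers in micelles made of compound and LPS together, where it quenches itself. Would I notice? My compound-plus-probe control has no LPS, the wells could stay clear, and colistin does not show the decline. Even keeping below the pure compound's critical micelle concentration would not protect me.

I will therefore start at each MIC and halve three times, giving 8, 4, 2 and 1 µg/mL for an MIC of 8. The basis for that range is slim, so I will first spend a little material taking one compound to four times its MIC, with the same LPS, probe, buffer and incubation time. Any real decline gets reported but not fitted. My ranking will come from the ascending stretches, compared mole for mole.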